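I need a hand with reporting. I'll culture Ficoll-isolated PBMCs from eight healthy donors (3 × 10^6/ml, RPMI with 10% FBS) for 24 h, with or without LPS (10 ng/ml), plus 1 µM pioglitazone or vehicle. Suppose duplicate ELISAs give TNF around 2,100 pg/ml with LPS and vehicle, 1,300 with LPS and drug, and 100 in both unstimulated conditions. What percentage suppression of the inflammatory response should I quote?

Your unstimulated wells give the same baseline with and without drug, so the arithmetic is simple. LPS induces 2,000 pg/ml of TNF with vehicle and 1,200 pg/ml with pioglitazone, a difference of 800 pg/ml.

Before calling that suppression, it is worth asking whether the drug could just be killing the cells. It would have to remove roughly 40% of the TNF-producing monocytes, and do so early, since much of the TNF is released in the first several hours. That is implausible for 1 µM pioglitazone in 10% serum. This concentration is in the range for PPARγ activation and clinical exposure, well below those usually associated with toxicity. The unchanged baseline is mildly reassuring too, and a monocyte viability stain would document the point, but I wouldn't discount your result for it.

The other consideration is scope. TNF is one output of inflammation, and IL-6 or IL-1β needn't fall by the same amount, so name the cytokine in your claim.

I would quote 40%, calculated as 100 × (1 − 1,200/2,000), and write: "Pioglitazone (1 µM) reduced LPS-induced TNF release from human PBMCs by about 40% relative to vehicle at 24 hours, after subtraction of unstimulated levels." Without that subtraction the figure is 38%, so the choice barely matters. For the final value, calculate the percentage within each donor and give the mean and 95% confidence interval across the eight.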